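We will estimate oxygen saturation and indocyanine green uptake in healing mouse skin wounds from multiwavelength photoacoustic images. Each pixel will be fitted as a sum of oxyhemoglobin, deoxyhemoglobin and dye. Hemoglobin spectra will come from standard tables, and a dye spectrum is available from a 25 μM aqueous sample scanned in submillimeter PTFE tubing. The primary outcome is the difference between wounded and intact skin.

Before fitting, we will validate the dye spectrum, since errors could spread into all three components. PTFE adsorbs the aqueous dye, and apparent aggregation reddens its peak by roughly 20 nm and levels its bands. We will therefore inspect cross-sections scanned beside identically housed copper and nickel sulfate, scale all spectra by copper's absorbance over its signal, and verify nickel against its cuvette measurement. A ring and shift confined to the dye will disqualify the curve. Any replacement, such as dye in serum, must fill its tube and reproduce its own cuvette spectrum.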